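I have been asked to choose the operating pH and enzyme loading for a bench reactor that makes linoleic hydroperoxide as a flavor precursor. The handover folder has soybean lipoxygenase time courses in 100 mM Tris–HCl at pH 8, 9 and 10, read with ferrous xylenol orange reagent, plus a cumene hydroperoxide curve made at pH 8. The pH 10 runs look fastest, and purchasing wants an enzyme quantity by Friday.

I should calibrate at each of the three pH values before sizing anything. My enzyme order depends on the true rate, and this reagent can give about twice as much color per micromole in Tris at pH 10 as at pH 8, even with 440 mM perchloric acid present. Using the folder's curve, I could pick the wrong pH and buy half the enzyme it requires.

I will make a blank and standards in each reaction buffer, matching batch and concentration. Because the reactor target is an absolute amount, I want linoleic hydroperoxide as the standard, since cumene calibration tends to underestimate it. I will rerun the time courses alongside, mixing 30 µL with 150 µL of fresh reagent and reading at 570 nm after 15 minutes.

Within the linear range, concentration is (sample absorbance − no-enzyme control absorbance) / that buffer's slope. Simply halving the old figures will not do, because the size of the effect is thinly documented. Once I have corrected rates, I can choose the pH and divide our required production rate by the rate per milligram of enzyme for a first estimate of loading.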